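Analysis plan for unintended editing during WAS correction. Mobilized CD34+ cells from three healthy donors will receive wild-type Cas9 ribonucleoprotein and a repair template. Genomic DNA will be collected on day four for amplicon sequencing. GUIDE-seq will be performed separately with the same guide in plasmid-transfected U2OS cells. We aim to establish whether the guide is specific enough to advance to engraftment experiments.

Site selection will draw on two sources. All GUIDE-seq hits will be pooled with all COSMID candidates having no more than three mismatches in the 19 PAM-proximal bases. Absence of editing in U2OS will not be grounds for exclusion. This matters most to the outcome, since a guide can show only background at its cell-line hits in CD34+ cells and still produce indels, at under 1%, at a few computationally identified loci.

The entire panel will be deep-sequenced in replicate preparations from each donor, edited by the intended process. A mock-treated portion of each donor's cells will define background locus by locus. Sites that reproducibly exceed it will be scored as edited.

If any off-target site is scored as edited, we will change to high-fidelity Cas9, repeat the full panel, and confirm viability, on-target indels and template integration before proceeding. If none is, we will record no detectable indels at the sequenced off-target sites with wild-type Cas9, give the detection limit, and advance the guide to engraftment.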